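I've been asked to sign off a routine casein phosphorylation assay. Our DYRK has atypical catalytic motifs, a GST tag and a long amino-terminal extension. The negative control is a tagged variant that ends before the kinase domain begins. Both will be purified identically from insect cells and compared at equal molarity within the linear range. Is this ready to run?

An altered protein is serving as zero, so I should ask whether it could still work. Partly disabled molecules can retain enough function to lift a baseline. A divergent DYRK with alanine replacing its β3 lysine can remain half active, even while showing a dominant-negative effect that weaker mutants lack. That is why point-mutant controls for such enzymes are chosen by assaying a panel.

But residual catalysis needs an active site, and our control stops short of the whole kinase domain. The atypical motifs aren't even in it. Any phosphorylation in that lane is background, which is what I want it to report. I'll approve the plan and run both preparations as written.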